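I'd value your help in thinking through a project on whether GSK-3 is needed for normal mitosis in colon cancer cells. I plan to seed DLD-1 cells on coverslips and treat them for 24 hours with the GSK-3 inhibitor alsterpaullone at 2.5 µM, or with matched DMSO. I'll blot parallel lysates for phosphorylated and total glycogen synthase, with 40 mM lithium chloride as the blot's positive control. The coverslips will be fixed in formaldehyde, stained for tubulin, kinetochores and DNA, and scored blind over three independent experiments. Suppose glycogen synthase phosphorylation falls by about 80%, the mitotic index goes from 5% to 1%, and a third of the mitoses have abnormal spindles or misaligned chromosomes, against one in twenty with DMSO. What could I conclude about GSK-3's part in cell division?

Your blot would show that alsterpaullone inhibits GSK-3 in these cells, but we need to ask what else 2.5 µM inhibits. Paullones also target cyclin-dependent kinases. In enzyme assays, alsterpaullone's IC50 is roughly 4 nM for GSK-3 and 35 nM for Cdk1–cyclin B, with Cdk2 also sensitive. Your dose is about seventy times the Cdk1 figure.

Cellular ATP and limited uptake will weaken both effects, so your blot offers a better rough calibration. If 80% less phosphorylation means about 80% inhibition, the cellular IC50 for GSK-3 is near 0.6 µM. A tenfold window would put Cdk1 near 6 µM, giving roughly 30% inhibition, and possibly much more if the blot has already plateaued. Sustained for 24 hours, about one cell cycle, that could well delay mitotic entry and disturb the mitoses that occur. Lithium on the blot cannot exclude this.

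The direction of your result adds to the concern. Spindle and alignment faults normally hold cells in mitosis and raise the index, whereas yours falls fivefold, as expected if Cdk inhibition stops cells entering. Also, a third of 1% is about 0.33% of all cells, against 5% of 5%, or 0.25%, in controls. Abnormal mitoses have barely increased in number, and what has mainly changed is that normal ones have disappeared, so you are scoring a small, selected group.

You could conclude that alsterpaullone inhibits GSK-3 and perturbs division, but not that GSK-3 is needed for normal mitosis. Cdk inhibition is the likeliest cause of the lower index and may contribute to the abnormalities. I would repeat with a more selective inhibitor such as CHIR99021, titrated to the same glycogen synthase response, and with depletion of both GSK-3α and GSK-3β. Add DNA-content profiles and live imaging to separate entry from progression, and attribute to GSK-3 only the defects those approaches reproduce.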